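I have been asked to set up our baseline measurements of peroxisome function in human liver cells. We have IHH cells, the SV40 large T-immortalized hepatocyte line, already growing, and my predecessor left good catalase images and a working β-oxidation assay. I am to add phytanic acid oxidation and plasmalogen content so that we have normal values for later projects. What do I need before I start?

These readouts depend on two separate import routes, and IHH cells lack PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Catalase, which uses PTS1, and β-oxidation will look normal, while PTS2 enzymes stay cytosolic and both my new baselines come out markedly low. That evidence rests on one stock, so I will stain ours for thiolase alongside catalase, expecting only catalase to be punctate. I need HepG2 or control skin fibroblasts for normal PTS2 import and α-oxidation. For plasmalogens I need the fibroblasts, since HepG2 can be very low and would first need measuring against them.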